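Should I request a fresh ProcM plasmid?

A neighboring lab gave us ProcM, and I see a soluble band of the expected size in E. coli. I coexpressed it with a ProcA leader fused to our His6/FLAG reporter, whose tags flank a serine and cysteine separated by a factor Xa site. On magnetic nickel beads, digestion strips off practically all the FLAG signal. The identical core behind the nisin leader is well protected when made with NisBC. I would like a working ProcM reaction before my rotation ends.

Replace FLAG with HA and repeat the experiment using the ProcM plasmid you already have. Leave the leader, ring and His6 alone so that only one thing changes.

Your NisBC result shows that the bead assay works and that NisBC accepts this peptide. It does not make the peptide a positive control for ProcM. Tags belong to the substrate, so they need reconsidering with every new synthetase. ProcM can fail on a core bearing the very acidic FLAG and cyclize it with the more neutral HA. In that case, a fresh plasmid would fail too.

Split each bead sample into protease and buffer-only portions, then compute 100 × protease signal / buffer-only signal. Include the old reporter, cultures without synthetase, and an alanine mutant of each ring residue. ProcM-dependent protection with HA alone implicates the tag, though it would not prove charge is responsible.

This fix is not established across reporter designs. If it does nothing, check by mass spectrometry whether a natural ProcA loses water, at 18 Da per site, before replacing the enzyme.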